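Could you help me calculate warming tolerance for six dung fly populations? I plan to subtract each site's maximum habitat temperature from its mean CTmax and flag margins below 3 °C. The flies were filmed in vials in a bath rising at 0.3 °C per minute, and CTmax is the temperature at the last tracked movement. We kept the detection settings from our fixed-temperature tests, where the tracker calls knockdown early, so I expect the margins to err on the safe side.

Validate the ramp endpoints by eye before calculating any margins, because they may make the flies look safer than they are. Missed twitches shorten static times, but with a static threshold on a ramp, false detections after coma probably matter more. Error equals ramp rate times timing error, so a bubble ten minutes late adds 3 °C, your entire cutoff. Evidence for this reversal is limited, and each assay type needs its own check.

1. Manually score ramp flies from every population. Calculate automated minus manual CTmax, and test whether the difference departs from zero or varies among populations.
2. Record dead flies through the full ramp. Subtract their maximum signal from live activity, both in 15-second bins, and set negatives to zero.
3. Plot activity against measured temperature, and review endpoints lying well past the collapse.
4. Calculate margins once the revised endpoints agree with manual scores. Otherwise, use manual CTmax throughout.

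Unvalidated values may still rank the populations' heat tolerance, but they cannot support an absolute 3 °C criterion.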